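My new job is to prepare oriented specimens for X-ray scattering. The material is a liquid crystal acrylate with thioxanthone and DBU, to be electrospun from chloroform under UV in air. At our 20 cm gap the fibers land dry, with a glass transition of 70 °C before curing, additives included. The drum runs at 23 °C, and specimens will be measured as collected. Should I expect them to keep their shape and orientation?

This looks like a case where freshly made order has to last until chemistry secures it. If so, a cool surface could disappoint me by holding back the reaction. Acrylate oligomers that stay soft at room temperature can do better on a 50 °C drum, apparently because they gel sooner.

But such a contest needs molecules that can move after landing. Mine arrive nearly 50 degrees below their glass transition, with no solvent left to soften them. The glass holds them whether crosslinking is quick or slow, and I won't be washing or heating them afterwards.

I expect separate fibers that retain whatever orientation spinning gives them. I'll collect at 23 °C as usual and take them straight to the instrument.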